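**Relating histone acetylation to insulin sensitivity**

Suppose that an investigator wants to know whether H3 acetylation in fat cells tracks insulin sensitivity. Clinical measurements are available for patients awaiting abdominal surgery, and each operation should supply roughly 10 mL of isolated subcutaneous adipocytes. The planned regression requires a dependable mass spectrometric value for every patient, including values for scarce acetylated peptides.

Extract the whole adipocytes with acid, and remove the fat afterward. The customary preliminary isolation of nuclei can sacrifice half to two thirds of the obtainable protein, with losses that differ among specimens. Scarce peptides may then fall below detection, leaving the regression to rest on whichever samples extracted well. Little purity is gained in return, since an adipocyte has scant cytoplasm and most nonbasic proteins are insoluble in acid.

Give drained cells five Dounce strokes in 0.33 M H₂SO₄, taking one packed-cell volume as a provisional amount. After 10 minutes at 250 × g, withdraw the oil. Recombine the pellet and aqueous phase, because both may hold histones, and rotate for 2 hours at 4°C. Centrifuge cold at 100,000 × g for 60 minutes, then precipitate the supernatant with 25% trichloroacetic acid. Plan on roughly 100 µg of protein, about two thirds histone by staining, and add chromatography if modification coverage must be comprehensive.

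The procedure has had little independent validation. Before processing the cohort, confirm nearly complete H3 recovery by blotting cells and extract at matched cell equivalents.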